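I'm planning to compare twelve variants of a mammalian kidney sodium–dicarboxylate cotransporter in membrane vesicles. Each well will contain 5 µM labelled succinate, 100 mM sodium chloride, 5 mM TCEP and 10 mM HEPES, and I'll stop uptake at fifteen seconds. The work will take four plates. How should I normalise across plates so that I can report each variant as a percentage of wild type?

Any normalisation inherits whatever is common to all the wells, and yours share a stabiliser at a thousand times the substrate concentration. Minor effects become major at that ratio, and an ingredient that never varies never draws attention. Bacillus growers can lose much of their lipopeptide yield to concentrated MES buffer, or possibly something in it, while it holds the pH perfectly respectably.

In your wells the candidate is TCEP, a tricarboxylate facing a site built for dicarboxylates. If it inhibits, your wild-type denominator could be barely above background. Variants that merely bind TCEP less well might also look like better transporters.

In the bacterial relative VcINDY, 5 mM TCEP wipes out succinate uptake, probably by direct binding, even though it is much larger than succinate. A tenth of that concentration is tolerated, as is 5 mM β-mercaptoethanol. That is only one protein, so test yours. Run wild type with 0, 0.5, 1 and 5 mM TCEP, and with 5 mM β-mercaptoethanol. Match sodium, potassium and final pH, since TCEP hydrochloride is acidic. Adopt a condition that preserves the additive-free initial rate. Then put wild-type and transporter-free vesicles on every plate, subtract the background, and divide by that plate's corrected wild-type rate, allowing for expression.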